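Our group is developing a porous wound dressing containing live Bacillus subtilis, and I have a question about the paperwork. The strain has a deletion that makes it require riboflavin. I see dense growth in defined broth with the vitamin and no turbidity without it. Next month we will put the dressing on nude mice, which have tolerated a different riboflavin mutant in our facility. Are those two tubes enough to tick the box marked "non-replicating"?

No, because a wound falls somewhere between your two tubes. Tissue fluid contains some riboflavin, and a perfectly stable mutant may scavenge enough to multiply. The other mutant's record helps only if you know how their requirements compare.

Rinse both strains twice and grow them side by side in twofold riboflavin dilutions, with a vitamin-free control. Vitamins act at tiny concentrations, so go below the nanomolar range and protect the cultures from light. Use duplicate colony counts in three separate experiments to locate the onset and plateau of growth. Should yours start far below the tolerated mutant, or at levels plausible in wound fluid, treat it as replicating or switch to a stricter auxotroph.

The curve cannot certify safety. Try the actual dressing on a few nude and immunocompetent mice for at least a month, with humane endpoints and inflammatory markers. Count bacteria in both dressing and tissue, including late samples, and calculate log2(recovered/applied) for net doublings. Retest the isolates' vitamin requirement to separate host feeding from genetic escape.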